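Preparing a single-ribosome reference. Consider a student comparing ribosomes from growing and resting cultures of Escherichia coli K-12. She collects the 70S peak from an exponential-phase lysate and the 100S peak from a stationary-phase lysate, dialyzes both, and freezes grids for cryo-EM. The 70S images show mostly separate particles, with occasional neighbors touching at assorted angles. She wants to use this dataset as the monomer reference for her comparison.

Whether a 70S fraction suits this purpose depends on how the organism joins its ribosomes. In bacteria with long-form hibernation promoting factor (HPF), such a fraction can show abundant real dimers after dialysis. The probable reason is that long HPF is itself dimeric, so a ribosome carrying it can sediment alone and acquire a partner later. A dependable dimer-free control then requires a strain lacking HPF or its dimerization domain.

This student, however, is working with E. coli. Its short HPF lacks that domain, and its 100S particles depend on ribosome modulation factor, which accumulates mainly when growth slows. The proposed route to late pairing is absent, and she can use her exponential-phase fraction as planned.

She should pick individual ribosomes, remove ice and damaged particles by 2D classification, separate functional states in 3D, and refine the 70S classes. Occasional neighbors without a consistent 30S–30S contact are ordinary crowding and can be treated as monomers. She then processes the stationary-phase dimers separately and compares the maps. No additional control strain is needed.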